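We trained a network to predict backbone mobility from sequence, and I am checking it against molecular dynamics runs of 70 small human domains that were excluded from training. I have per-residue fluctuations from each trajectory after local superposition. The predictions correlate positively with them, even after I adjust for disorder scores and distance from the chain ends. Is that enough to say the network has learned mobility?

Not yet. Loops usually move more than helices and strands, so a simple loop detector could survive both adjustments. Run PSIPRED on each sequence and score helix 1, strand 2 and coil 3. For each domain, compute Spearman correlations with the fluctuations for this rule and your network, averaging tied ranks. Claim added skill only if the paired differences favor the network in a Wilcoxon signed-rank test. Also score CABSflex, given the structures, as a practical upper reference. Expect roughly 0.7 against NMR ensembles, but measure it afresh for your trajectories.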